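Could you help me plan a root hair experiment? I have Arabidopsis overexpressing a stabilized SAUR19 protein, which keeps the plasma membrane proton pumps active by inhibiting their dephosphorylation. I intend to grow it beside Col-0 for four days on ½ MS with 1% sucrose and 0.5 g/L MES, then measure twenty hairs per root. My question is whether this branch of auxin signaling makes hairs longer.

I would run this at two buffer strengths. Young seedlings whose pumps are activated by truncating AHA2 acidify your kind of medium enough to make their hairs shorter than wild type, yet their hairs are the longer ones on 10 mM MES. SAUR19 activates pumps by another route and may or may not behave alike, so check before trusting one recipe.

Make your usual medium and a 10 mM MES version, with equal potassium and a starting pH of 5.7. Put both genotypes on each, and measure only hairs that have finished growing, all on day four. Reduce each root's twenty hairs to one mean, then test the genotype-by-buffer interaction. Alongside, grow Col-0 at several pH values from 5.7 to 5.0, where hairs should shorten as acidity rises.

If strong buffer leaves the genotype difference intact, use a pH microelectrode at the root surface to make sure it is holding, then pursue other explanations. If the difference diminishes or reverses, present both media and conclude that SAUR19's effect on hairs depends on buffering.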